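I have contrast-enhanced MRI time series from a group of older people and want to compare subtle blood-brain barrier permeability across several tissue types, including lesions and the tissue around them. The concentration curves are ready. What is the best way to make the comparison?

Most people compare Patlak slopes, but those rise with vessel surface as well as permeability. Extract plasma volume (vp) from the intercept, and run your repeated-measures regional model both including and excluding it. Show vp and both results with confidence intervals. Check whether lesion and rim vp run high or low, since this varies between labs. A surviving increase only suggests greater permeability. A vanished one leaves it possible, because volume is not surface, and lesions can have fewer, broader vessels carrying more plasma per unit of wall.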